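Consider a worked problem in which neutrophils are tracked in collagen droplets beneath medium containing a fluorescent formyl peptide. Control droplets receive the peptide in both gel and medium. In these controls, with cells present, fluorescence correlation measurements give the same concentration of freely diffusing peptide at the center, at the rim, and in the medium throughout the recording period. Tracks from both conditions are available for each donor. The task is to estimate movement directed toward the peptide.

Subtracting such a control can hide chemotaxis when equal additions leave less free attractant inside the gel, as might happen through adsorption to collagen. Here the free peptide was measured and is uniform during imaging, so the control has no gradient for cells to follow. The ordinary subtraction is appropriate. For each condition, calculate v as the mean change in distance from the droplet center divided by the frame interval, using the same time window. Take v(test) − v(control) for each donor, and report the mean with its confidence interval.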